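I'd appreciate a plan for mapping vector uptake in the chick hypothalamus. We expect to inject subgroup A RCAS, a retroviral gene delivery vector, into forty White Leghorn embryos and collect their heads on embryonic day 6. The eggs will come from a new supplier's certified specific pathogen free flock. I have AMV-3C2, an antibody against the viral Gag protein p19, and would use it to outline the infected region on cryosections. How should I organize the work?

Start with about eight uninjected day 6 embryos. Brain tissue from some certified White Leghorn flocks stains for p19 without RCAS, which would enlarge your outlines, and flockmates can differ. Stain every fifth 10 μm section through the hypothalamus with AMV-3C2 at 1:5, including infected and secondary-only controls. If none stains and the controls work, map the patterns that recur. If any stains, move to a flock that passes, or use chicken anti-RSV A antiserum at 1:5000 after confirming that it labels infected tissue and leaves the uninjected embryos' p19-positive patches blank.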